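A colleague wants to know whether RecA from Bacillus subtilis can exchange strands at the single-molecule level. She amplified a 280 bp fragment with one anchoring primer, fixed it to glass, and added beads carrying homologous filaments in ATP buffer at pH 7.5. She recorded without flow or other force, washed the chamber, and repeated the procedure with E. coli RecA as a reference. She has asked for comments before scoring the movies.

The target needs rebuilding before a negative result can mean anything. Even E. coli RecA rarely exchanges a short, fully duplex target under these conditions, so the reference will probably fail, and an empty Bacillus chamber would say little about that protein.

She should prepare an anchored strand complementary to the entire invader and anneal a shorter partner to its center. A 204-nucleotide partner on her 280-nucleotide strand leaves 38 bases exposed at each end, within the recommended 35–40. These ends probably help invasion begin. The hybrid must be gel-purified, since leftover anchor strands could trap beads directly.

She should then divide wash-resistant tethers by encounters that outlast free diffusion. The E. coli reference should reach one or two in ten, with around one in a hundred when protein is omitted. Release of beads placed on the outgoing strand would confirm displacement.

Those expectations may not transfer to the Bacillus enzyme, so she should pilot both proteins together. Success would also leave open whether it can initiate within intact duplex, because the exposed ends may let it start by annealing.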